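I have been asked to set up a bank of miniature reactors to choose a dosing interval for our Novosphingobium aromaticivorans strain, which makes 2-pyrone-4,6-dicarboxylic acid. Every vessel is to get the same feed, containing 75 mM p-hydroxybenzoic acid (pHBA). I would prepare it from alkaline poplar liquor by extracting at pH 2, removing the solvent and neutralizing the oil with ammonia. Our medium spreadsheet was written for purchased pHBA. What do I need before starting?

A quick ranking could blame the dosing interval for trouble that comes with the feed. The spreadsheet assumes one ammonium per pHBA, but this oil can carry about four, probably because other extracted acids also take up base. My feed could therefore hold 300 mM ammonium. Oil-derived feed this concentrated can convert poorly, and splitting the doses may not rescue it. The evidence is thin, and either ammonium or co-extracted organics could be responsible.

So I need to write down how much ammonia the oil takes and assay its pHBA. For each vessel, I will add up ammonium from medium, feed and pH control, then divide by the current volume. Around 100 mM is my rough warning level.

The first run should compare a few feed dilutions with purchased pHBA, keeping vessel pHBA below about 20 mM. If the extract keeps pace, the preparation stays. If only diluted extract works and gives enough product, I will use that.

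Failing both, I will try extracting at pH 5.5 and back-extracting into water. That brings the ratio near one without any proven advantage at equal strength, so I will check conversion before comparing intervals.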